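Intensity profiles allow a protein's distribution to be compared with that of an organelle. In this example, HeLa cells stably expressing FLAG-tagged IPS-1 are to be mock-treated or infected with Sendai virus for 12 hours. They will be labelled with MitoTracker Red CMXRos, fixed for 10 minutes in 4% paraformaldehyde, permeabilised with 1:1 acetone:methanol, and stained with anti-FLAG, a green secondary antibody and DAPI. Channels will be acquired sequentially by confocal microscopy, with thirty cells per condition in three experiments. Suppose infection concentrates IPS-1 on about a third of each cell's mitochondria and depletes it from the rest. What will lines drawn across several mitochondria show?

Let's follow one infected cell. For twelve hours it senses viral RNA, and its IPS-1 gathers on certain mitochondria. Then it spends some tens of minutes in warm medium with MitoTracker. The viral RNA is still inside and the IPS-1 assemblies are stable, so a medium change and a brief rinse give it little reason or time to return to the resting pattern.

During that incubation, each mitochondrion takes up dye according to its membrane potential. Could infection depolarise some enough to remove our red reference? They would have to lose most of their potential to disappear. Some dimming is plausible, particularly in dying cells, but wholesale loss in attached, intact cells at twelve hours is unlikely. We can locate a mitochondrion even when its red peak is somewhat lower.

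Next, paraformaldehyde stops movement and crosslinks the proteins. Acetone:methanol then extracts lipids, so might our signals wash away? IPS-1 is already fixed in place, and CMXRos is retained through its reaction with thiols. Modest losses would not create FLAG-rich and FLAG-poor neighbours only in infected cells. We are still imaging the state we wanted.

In mock cells, we should therefore see green and red peaks coinciding, in fairly constant proportion. In infected cells, red will still peak at each mitochondrion, while green will peak strongly at about a third of them and be weak or near background at the rest. Individual lines will cross varying numbers of each kind, but the uneven green-to-red ratio will show the redistribution.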